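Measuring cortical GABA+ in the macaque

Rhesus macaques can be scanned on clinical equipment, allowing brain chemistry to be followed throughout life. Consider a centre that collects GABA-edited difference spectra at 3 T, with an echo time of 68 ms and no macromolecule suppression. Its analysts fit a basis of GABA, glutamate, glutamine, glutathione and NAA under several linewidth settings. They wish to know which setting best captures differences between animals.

The basis contains no macromolecules, although in humans these contribute about half the 3.0 ppm peak. Given freedom, GABA can widen to cover them and any separate signal at 3.2 ppm, producing a smaller residual but a poorer measure of individual differences. Overlay the mean data, components, baseline and residual. Prefer a setting that keeps GABA off 3.2 ppm and the baseline level, even if peaks remain unfitted. Given enough animals, check that water-referenced estimates, uncorrected for tissue, rise with grey matter fraction. This guidance comes from humans, so confirm the pattern in the macaque overlays.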